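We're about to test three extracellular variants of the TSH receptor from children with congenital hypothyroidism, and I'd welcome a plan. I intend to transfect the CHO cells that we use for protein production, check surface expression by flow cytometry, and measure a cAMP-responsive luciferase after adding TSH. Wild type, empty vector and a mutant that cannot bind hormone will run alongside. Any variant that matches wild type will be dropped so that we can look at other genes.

Keep all three on your list until they have been tested in a thyroid-derived line too. Some receptor variants can reach the surface and appear to signal properly in production cells, yet fail in another cell assay. Whether this extends to the TSH receptor is an open question, but dropping a real cause would be costly, and a nonbinding mutant that fails everywhere would not alert you.

Choose a thyroid line with little TSH response of its own, so that transfected wild type stands well above empty vector. Transfect it and your CHO cells in triplicate with low, middle and high amounts of receptor DNA, plus luciferase and β-galactosidase plasmids. Give both the same TSH treatment, serum and harvest time, or you won't be able to tell a host effect from an assay effect.

Take the ratio of luciferase to β-galactosidase, then calculate (variant − empty vector)/(wild type − empty vector) within each line at each amount.

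Should a variant pass at every amount in CHO alone, rely on the thyroid cells. Should CHO reveal the defect with less DNA or under the common protocol, switch to those conditions. If both lines pass it while your binding mutant fails, record no defect detected under those conditions and move it down your list.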